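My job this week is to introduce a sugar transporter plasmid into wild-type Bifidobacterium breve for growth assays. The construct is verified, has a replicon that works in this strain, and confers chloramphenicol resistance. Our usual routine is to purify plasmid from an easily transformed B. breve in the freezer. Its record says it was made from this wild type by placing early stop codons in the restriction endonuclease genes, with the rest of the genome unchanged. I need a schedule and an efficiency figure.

The freezer strain was made from my exact recipient, and it retains its methyltransferase and specificity genes. Borrowing a donor causes trouble when its methylation differs from the recipient's, as it can even within a species. Such DNA may transform worse than unmethylated plasmid, and I would then use dam⁻ dcm⁻ E. coli. Here the donor marks the very sites that the wild type protects in its own DNA, so the usual routine is right. Matched DNA can improve yields by orders of magnitude, although the gain depends on the strain and plasmid.

My schedule is as follows.

1. I will introduce the construct into the freezer strain, grow it under selection, and purify and quantify the plasmid.
2. I will grow the wild type anaerobically in MRS with cysteine and 0.2 M sucrose until the OD600 reaches 0.3–0.4.
3. I will chill the culture, wash it twice with cold 10% glycerol, and concentrate it 75-fold.
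4. I will keep 100 µL of cells on ice with 250 ng of plasmid for 15 minutes, alongside an aliquot without DNA.
5. I will pulse each aliquot for about 5 ms in a 1 mm cuvette, starting at 1.5 kV. These conditions are not optimal for every strain, so I may adjust the voltage.
6. I will add 0.9 mL of broth and allow 2.5 hours of anaerobic recovery at 37°C.
7. I will spread a recorded fraction on agar containing 10 µg/mL chloramphenicol and incubate anaerobically for two to three days.

Provided the no-DNA plate stays clear, efficiency is the colony count divided by the product of 0.25 µg and the fraction plated. If I spread a tenth, I divide by 0.025 µg. After confirming the plasmid in a few colonies, I can begin the growth assays with cells whose chromosome is still wild type.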